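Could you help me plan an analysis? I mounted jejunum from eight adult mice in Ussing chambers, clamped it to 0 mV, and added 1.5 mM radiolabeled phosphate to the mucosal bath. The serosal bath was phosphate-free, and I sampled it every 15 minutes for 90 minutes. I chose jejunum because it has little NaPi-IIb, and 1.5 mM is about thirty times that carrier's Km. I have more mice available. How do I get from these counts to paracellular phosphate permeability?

You need the flux in the opposite direction first. A saturated carrier keeps working at its maximum rate, and even a scarce one can outpace diffusion at 1.5 mM. Your present flux divided by concentration gives only apparent total permeability.

1. Mount adjacent pieces from each new mouse. Repeat your protocol on one to obtain the absorptive flux, Jab. On the other, put both the 1.5 mM phosphate and the tracer on the serosal side, leaving the mucosal side phosphate-free, to obtain Jba. Match the pH and clamp both to 0 mV.

2. Calculate each flux as the steady rate of tracer appearance, corrected for sampling, divided by donor specific activity and tissue area.

3. Estimate Jab/Jba with a confidence interval across mice. Diffusion predicts a ratio of one. This is the decisive check, since neither clamping nor linear accumulation excludes a carrier.

4. If Jab is larger, report Jab − Jba as active flux and P ≈ Jba/C as passive permeability, where C is donor concentration. Using Jab would inflate P by Jab/Jba, more than twofold if active transport dominates. Transcellular secretion or edge damage can inflate even Jba.

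5. For a mainly passive assay, take Vmax ≈ Jab − Jba and use at least 9 × Vmax/P, which holds the active share to about 10% or less. Around 70 mM is a starting point, with pH 6 Ringer to limit calcium phosphate precipitation. Evidence for that concentration is limited, so confirm symmetry there. It exceeds normal luminal levels, can create osmotic and electrical gradients, and will not reveal the passive share in vivo.

6. Cross-check with dilution potentials. Perfuse low-NaCl and then high-phosphate solution on each side in turn, correct for junction potentials, and convert Goldman–Hodgkin–Katz permeability ratios to absolute values using tissue resistance.

7. Confirm that you can detect active transport: at 0.1 mM, ileum should exceed jejunum. Assigning any asymmetry to NaPi-IIb requires inhibition or knockout.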